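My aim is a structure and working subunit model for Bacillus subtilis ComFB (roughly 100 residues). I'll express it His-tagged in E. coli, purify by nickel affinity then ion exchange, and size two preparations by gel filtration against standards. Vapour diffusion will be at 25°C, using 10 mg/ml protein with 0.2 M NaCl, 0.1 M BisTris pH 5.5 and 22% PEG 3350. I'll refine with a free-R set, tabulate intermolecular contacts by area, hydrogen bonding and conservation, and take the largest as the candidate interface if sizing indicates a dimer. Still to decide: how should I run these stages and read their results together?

Run the stages in the planned order, using gel filtration to estimate the number of subunits and the crystal to propose how they meet. If sizing indicates a dimer, the largest contact is a sensible working interface.

Check purity and subunit mass first. Roughly 100 residues plus a tag should give 12 to 13 kDa, so a dimer should run near 25 kDa. Use a Superdex 75 or similar column with bracketing standards and about 150 mM salt, and run both preparations at two loading concentrations. An elongated monomer can elute early, so use multi-angle light scattering if the apparent mass falls between the two expectations.

Set up drops from the main peak, varying PEG and pH around the chosen condition. Phase by molecular replacement with a predicted model, or experimentally if that fails. Reserve about 5% of reflections before refinement, and follow R-free, geometry and difference density.

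Generate symmetry mates before tabulating contacts, because a dimer may span a crystallographic twofold axis. A convincing interface forms a closed pair, buries clearly more area than the other contacts (roughly 800 Å² or more per subunit is encouraging), and includes conserved residues with complementary packing and hydrogen bonds.

Agreement between these features and dimer-sized elution supports a working homodimer model. If two contacts rank similarly, retain both as candidates. If sizing indicates a monomer, treat the contacts as probable lattice packing.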